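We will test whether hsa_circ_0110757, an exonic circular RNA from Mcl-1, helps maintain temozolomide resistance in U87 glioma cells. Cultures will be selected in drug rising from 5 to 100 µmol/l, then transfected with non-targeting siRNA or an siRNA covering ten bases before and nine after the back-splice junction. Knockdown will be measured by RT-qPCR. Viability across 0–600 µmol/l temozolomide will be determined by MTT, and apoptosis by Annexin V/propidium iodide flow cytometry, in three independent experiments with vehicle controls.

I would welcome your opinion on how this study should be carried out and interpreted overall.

Let's draw the siRNA against both RNAs. The circle pairs with all 19 bases, whereas linear Mcl-1 offers only about nine or ten at either site. Efficient Argonaute cleavage needs pairing through the seed and beyond the centre, so neither half should suffice. Seed-mediated repression remains possible, as with any siRNA, but substantial direct Mcl-1 loss is unlikely.

Next we compare clocks. Knockdown takes roughly one to two days and lasts about five to seven. Temozolomide decomposes within hours, but its lesions generally need two or more divisions, roughly three to four days, to kill. Those windows overlap adequately.

So we can proceed as designed. We add fresh drug about 24 hours after transfection, match DMSO across doses, and read subconfluent cultures 72–96 hours later, including floating cells for Annexin staining. We measure the circle with divergent primers and linear Mcl-1 with primers outside the circularized region, expecting selective knockdown. A lower IC50, with each siRNA normalized to its own vehicle, together with more drug-induced apoptosis, would support the circle helping to maintain resistance. A shifted junction siRNA or rescue would strengthen that reading, while unchanged curves despite good knockdown would argue against a major role.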